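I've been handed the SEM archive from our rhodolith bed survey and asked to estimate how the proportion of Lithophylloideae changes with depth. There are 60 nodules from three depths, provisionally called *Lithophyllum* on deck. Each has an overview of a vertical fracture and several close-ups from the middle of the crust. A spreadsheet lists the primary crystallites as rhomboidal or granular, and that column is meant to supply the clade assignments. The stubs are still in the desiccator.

My proportions can only be as good as that column, and the middle of a crust is usually perithallus. In *Lithophyllum*, that tissue often shows irregular granules even when the hypothallus has neat rhomboids. If I count every "granular" nodule as another clade, I could undercount the subfamily and plot a depth trend that reflects where the pictures were taken.

So the stubs go back in the microscope before I calculate anything.

First I'll scan each fracture at low power for the basal cells that grew against the substrate. On worn or bored nodules, that primary hypothallus may be gone. Then I'll hunt for a buried conceptacle and the prostrate secondary hypothallus crossing its roof near the pore canal.

Next I'll zoom in where neighboring hypothallial filaments meet, skipping the cross walls, which have little primary calcification. I want the outermost layer, lying parallel to the membrane. The radial rods and the grainy lumen lining are separate layers. I'm looking for thin, crowded rhomboids, roughly 0.3–0.4 µm wide and sometimes stacked. I need to see their faces in several cells, since their edges pass for rods.

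I'll add a tissue column and compare like with like. An old granular score from the perithallus won't overrule a new hypothallial one. Where there's no hypothallus, I'll try epithallial and meristem side walls, and enter "undetermined" if I get only irregular grains.

For each depth, I'll then report the fraction with both rhomboidal plates and radial secondary rods. I'll bracket it by counting the undetermined nodules first as nonmembers and then as members.

How far can I trust this? The evidence is slim, other labs report mixed results, and hypothallial rhomboids aren't known to be exclusive to this clade. Published schemes also use the surface tissues. I'll check sequenced nodules from each depth, including any other genera present, and leave species names to DNA.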